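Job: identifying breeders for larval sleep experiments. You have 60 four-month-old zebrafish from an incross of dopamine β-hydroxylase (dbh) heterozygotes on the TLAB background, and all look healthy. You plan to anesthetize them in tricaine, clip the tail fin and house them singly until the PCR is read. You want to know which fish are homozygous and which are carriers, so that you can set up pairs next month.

Problem to prevent: Adult dbh−/− fish often die after being clipped under the usual 0.16 mg/ml tricaine, whereas they survive 0.08 mg/ml. The evidence is anecdotal, and the cause is unknown. A healthy-looking tank is no reassurance, because homozygotes grow up at the expected frequency. About 15 of your 60 fish will be homozygous, and you won't know which until after the clip.

Procedure:

1. Prepare tricaine at 0.08 mg/ml and use it from the first fish. Make this the default for any adult already known to be homozygous, too.
2. Confirm that each fish is unresponsive before you cut. The half dose hasn't been shown to be adequate for the siblings, so this session is your check.
3. Clip promptly, handle gently and move the fish straight to recovery water.
4. Before the PCR is read, record each fish's anesthetic depth, exposure time, recovery and survival. The dose is working if fish stay unresponsive during the clip, then recover and live.
5. Compare those records by genotype. If all went well, try the half dose first on future ungenotyped groups that may include homozygotes.
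6. When breeding starts, log deaths during and shortly after mating by genotype, since homozygotes anecdotally sometimes die then as well. If they die more often than their siblings, first try keeping the line through heterozygotes. Where the sleep experiments require homozygous parents, keep spares and handle them as little as possible. These breeding precautions are unproven.

Limits: The anesthetic problem is known from fin clips of adult homozygotes of one allele on TLAB. The two doses bracket their tolerance only roughly, so don't assume that a dose in between is safe.

Decision: Keep 0.08 mg/ml if anesthesia is adequate and the homozygotes survive. If fish stay too lightly anesthetized or deaths cluster in homozygotes, stop and review the anesthetic and handling with your veterinarian before clipping any more.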